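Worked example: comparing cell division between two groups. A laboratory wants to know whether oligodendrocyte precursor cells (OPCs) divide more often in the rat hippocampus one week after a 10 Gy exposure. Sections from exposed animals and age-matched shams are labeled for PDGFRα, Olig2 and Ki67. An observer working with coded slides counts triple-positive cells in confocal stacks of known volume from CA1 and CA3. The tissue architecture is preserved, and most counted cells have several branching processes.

The first task is to decide whether the markers identify the intended cell. After irradiation, this becomes a problem when OPC identity rests on NG2 alone. Microglia divide much more often, can label for NG2 and usually remain branched, so such counts require exclusion of Iba1+ cells.

Here, each counted cell expresses both PDGFRα and Olig2. That combination already excludes microglia, however many are dividing nearby. No additional stain or contamination correction is needed, and the counts can be analyzed as they stand.

For each animal and region, divide the number of triple-positive cells by the sampled volume in cubic millimeters. Average these densities within each group, then divide the exposed mean by the sham mean to obtain the fold change. Give a confidence interval, treating the animal as the experimental unit, and keep CA1 and CA3 separate because their responses may differ.

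A higher density supports increased OPC proliferation at one week. Population growth and production of oligodendrocytes each require their own measurements.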